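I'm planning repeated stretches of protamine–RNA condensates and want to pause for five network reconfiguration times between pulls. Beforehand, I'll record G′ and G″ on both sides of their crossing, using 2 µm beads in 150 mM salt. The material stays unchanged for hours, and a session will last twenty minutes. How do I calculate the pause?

Ageing won't matter in so short a session.

The risk lies in choosing a model before testing it, since two processes described as one yield a number that may belong mostly to the wrong process. In protein unfolding, steadying one floppy helix can pass for a large gain in overall stability, probably because separate transitions are fitted as one.

Taking the inverse crossover frequency would likewise impose a single mode. If your droplets also have a fast conformational mode, with over roughly a quarter of the network mode's viscosity, even one tidy crossing can track it. Your pause could be over tenfold too short, leaving stress from the previous pull.

Fit both moduli jointly to two Maxwell components, check that the second is warranted, and take the slower time, τ₁. Extend the sweep downwards if 1/τ₁ falls below it. Then pause for 5τ₁, using the upper end of your bootstrap interval.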